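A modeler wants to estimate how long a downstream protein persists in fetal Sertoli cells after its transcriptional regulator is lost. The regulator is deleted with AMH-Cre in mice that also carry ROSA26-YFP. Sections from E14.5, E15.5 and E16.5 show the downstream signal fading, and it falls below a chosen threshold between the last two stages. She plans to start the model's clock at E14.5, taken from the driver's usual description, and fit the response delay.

Let R be the time of recombination, P the time the regulator disappears, and D the time the downstream signal crosses threshold. The desired delay is D − P. Existing RNA and protein outlast excision, so P follows R.

Finding deletion at stage T establishes only R ≤ T. A published date therefore supplies no lower bound, and substituting it for P can shorten the delay artificially. AMH-Cre can label essentially all Sertoli cells by E12.5, with protein gone around E13.5, before her first sample.

A lower bound requires observing a stage before the transition. Collect daily from E11.5 to E14.5, sexing E11.5 by PCR. Using an independent Sertoli marker, score the YFP-positive fraction and the fraction of labeled cells lacking the regulator. Confirm excision by PCR on sorted cells. If E11.5 is already labeled, R still has no lower bound.

If the regulator disappears between stages a and b, and the downstream signal crosses between c and d, then:

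c − b ≤ delay ≤ d − a.

Early activity rests on limited evidence and laboratories disagree, so she must measure a and b in her own colony.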